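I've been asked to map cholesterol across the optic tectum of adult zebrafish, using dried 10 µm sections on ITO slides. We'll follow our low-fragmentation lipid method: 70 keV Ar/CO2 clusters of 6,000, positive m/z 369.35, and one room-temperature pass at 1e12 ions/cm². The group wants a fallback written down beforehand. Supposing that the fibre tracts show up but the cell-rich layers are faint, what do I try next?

The tempting move is to make a soft method softer. That assumes I'm losing signal to breakage. When exposure is fixed, the bottleneck can just as well be getting material airborne and charged, and then backing off further makes things worse.

My clusters already carry only about 0.3 eV/u. Doubling their size would put them below the roughly 0.2 at which yields drop. I could get two faint images and wrongly decide that those layers hold almost no cholesterol.

In dried mammalian brain, 40 keV C60 fragments more and still beats Ar/CO2 at m/z 369, maybe because it digs out more. Both can nearly miss grey matter, though, with C60 varying between labs. I can only suspect the same of fish.

My fallback will be water clusters first, at 70 keV and about 20,000 molecules, with C60 alongside. I'll reserve spare sections, since a pure cholesterol film might rank the beams differently. At matched dose, I'll average counts/(dose × area) over about five cell-rich and five tract areas, then adopt whichever beam shows both clearly.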